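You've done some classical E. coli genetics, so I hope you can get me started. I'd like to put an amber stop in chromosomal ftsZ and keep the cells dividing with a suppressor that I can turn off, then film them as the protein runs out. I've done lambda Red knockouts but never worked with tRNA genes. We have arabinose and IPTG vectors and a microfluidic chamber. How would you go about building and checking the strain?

I'd put a supF amber suppressor, with native flanks, under arabinose control on a low-copy plasmid. It inserts tyrosine, so replacing a tyrosine codon restores wild-type protein, but the stop should be early. For an early serine codon, use supD instead. Test switching with amber lacZ first. Extra 5′ RNA, such as an IPTG vector's transcribed operator, can inactivate a tRNA, so if suppression fails, try a hammerhead ribozyme that cleaves immediately before its first nucleotide.

In a suppressor-free, arabinose-nonmetabolizing strain, introduce TAG by Red oligo recombineering with Cas9 counterselection, keeping the suppressor induced. Sequence it, then confirm arabinose-dependent growth, FtsZ loss by Western, and rescue by plasmid ftsZ, which checks for polarity on essential lpxC downstream.

For filming, switch from 0.2% arabinose to 0.2% glucose and image every three minutes. Expect filaments only after a lag, possibly several generations, because stable tRNA must dilute out. Minimal induction shortens this. If shutoff leaks, as it can when only the tRNA is regulated, put the amber ftsZ under arabinose control too.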